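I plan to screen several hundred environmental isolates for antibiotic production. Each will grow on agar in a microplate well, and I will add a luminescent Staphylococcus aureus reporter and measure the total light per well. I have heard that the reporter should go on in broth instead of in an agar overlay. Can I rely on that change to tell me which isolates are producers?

Each reading in this screen is the sum of the light from every part of a well. Under an agar overlay, some potent producers darken the center but leave a glowing rim of surviving reporter, and that light can get them rejected. With S. aureus, broth gives markedly fewer wrong calls than 1.5% agar. You can count on an improvement, but weak producers can still be missed, and dark wells still need confirming. The benefit also depends on the reporter, as Escherichia coli Xen14 has much the same error rate either way.

1. Grow the colonies on agar for seven days at 30°C, with three wells per strain. Set aside wells for reporter alone and for blanks without reporter.
2. Add 100 µL of reporter at 5 × 10^5 CFU/mL in nutrient broth. There is little to gain from trying other broths.
3. Read at 24 and 48 hours. The later reading picks up some additional producers, though the controls can be less well separated by then.
4. Calculate the blank mean plus four standard deviations of the blanks, and accept only wells at or below that value. Growing beside another organism can raise or lower the reporter's light, so partial dimming does not count.
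5. Retest each hit by an independent method, such as an inhibition zone assay. Be prepared for about half to give no zone, a disagreement that does not itself tell you which test was wrong.

If your combination of organisms is new, precede the screen with a pilot in both formats. Include known producers, one with a hydrophobic antibiotic, plus a fast-growing nonproducer and the controls above. Read and image at both times to check for rims, and proceed if broth brings the producers to background while the nonproducer stays well above it.

Plan your screen around broth, and advance the isolates that pass the second assay.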